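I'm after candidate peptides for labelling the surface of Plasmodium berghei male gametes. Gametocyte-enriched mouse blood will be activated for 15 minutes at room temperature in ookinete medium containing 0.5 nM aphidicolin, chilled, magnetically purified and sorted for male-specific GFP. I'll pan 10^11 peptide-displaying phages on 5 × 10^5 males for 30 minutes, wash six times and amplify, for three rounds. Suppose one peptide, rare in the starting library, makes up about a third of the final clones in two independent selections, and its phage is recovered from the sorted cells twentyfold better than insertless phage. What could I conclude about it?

Your readout counts infective phage that stay with the sorted material, so it matters what surface that material presents. If red cell membrane still covered the males, a host-binding peptide could give the same convergence and twentyfold recovery. Aphidicolin is unlikely to cause that, though. It inhibits DNA polymerase, whereas egress depends on calcium-triggered secretion and doesn't require replication. Also, 0.5 nM is far below the micromolar concentrations normally used to block replication. Most activated males should be out by 15 minutes. Some unactivated males and adherent ghosts will remain, so host binding is possible, but exposed parasite membrane should predominate.

The magnet selects haemozoin, which stays in the cell body, so you will mainly collect activated males and residual bodies, some with flagella attached, and lose free gametes. Don't count on that aphidicolin dose to prevent their release. This would defeat the screen if the two surfaces had little in common, but gametes bud from that same plasma membrane and share proteins such as P48/45 and P230 with it. An individual hit could still prefer the cell body.

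If there were no cell binding at all, a fast-growing clone could still dominate both selections. It wouldn't give twentyfold better recovery in a single binding assay with matched input, however. Sticking to the tube could, which a cell-free tube would readily reveal.

You could conclude that the peptide, as displayed on phage, is a reproducibly selected binder of your activated male preparation and a reasonable candidate for gamete labelling. Male specificity and binding to free gametes remain untested. Next, stain live, unpermeabilized exflagellating cultures with labelled peptide and a scrambled control, using TER-119 to mark host membrane. Look for signal along free flagella, and compare it with residual bodies, females and uninfected red cells.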